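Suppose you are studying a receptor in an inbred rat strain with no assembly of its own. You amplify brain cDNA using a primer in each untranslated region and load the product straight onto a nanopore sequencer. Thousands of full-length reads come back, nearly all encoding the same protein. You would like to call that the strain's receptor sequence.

Those reads, just like clones, count what survived PCR. If duplicated first exons give transcripts different 5′ UTRs, your forward primer can turn the minority transcript into the majority read. Neither depth nor inbreeding protects you. So prepare two libraries from the start, using non-overlapping forward primers, one near the start codon and one farther upstream, with the same reverse primer. Barcode them separately and compare. If the winner changes, or a second coding form recurs beyond splice variation, sequence the genomic region, upstream DNA included, and locate each form's source before naming the sequence.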